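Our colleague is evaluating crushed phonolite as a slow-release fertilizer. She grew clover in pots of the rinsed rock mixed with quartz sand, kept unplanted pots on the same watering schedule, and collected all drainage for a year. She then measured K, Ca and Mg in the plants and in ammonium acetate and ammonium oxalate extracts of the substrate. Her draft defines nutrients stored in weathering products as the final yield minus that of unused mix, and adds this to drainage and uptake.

Deducting the unused mix is the customary correction, but it assumes a constant background that freshly crushed rock does not provide. Even rinsed grains can give up more to these reagents before weathering than afterwards, probably because watering removes reactive surfaces left by the crusher. Her storage term could thus be negative despite real retention, and adding it would make the fertilizer look less effective than it is.

She should judge the clover's effect against the replicated unplanted pots, which were watered equally long. For identically extracted samples, moles per pot equal blank-corrected molarity × extract litres × substrate dry mass / subsample dry mass. Both starting and final values belong in the paper as acetate-extractable and oxalate-extractable nutrients, with planted minus unplanted described as a relative effect.

Minimum nutrient release is drainage plus plant uptake, less inputs from water, feed and seed. Storage in new phases remains unresolved without support from grain surfaces and element ratios. The crushing explanation has not been directly tested, but she can check her early drainage for a pulse consistent with it.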